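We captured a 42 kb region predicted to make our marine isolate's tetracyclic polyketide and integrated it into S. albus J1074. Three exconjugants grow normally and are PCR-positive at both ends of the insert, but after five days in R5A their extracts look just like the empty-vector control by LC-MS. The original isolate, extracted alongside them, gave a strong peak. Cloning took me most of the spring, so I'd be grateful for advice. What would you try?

My best bet is that the cluster is poorly expressed in J1074, which is often fixable without recloning. Run RT-PCR on the ketosynthase and one gene per operon at days two and three, with hrdB, no-RT controls and the native producer alongside. Meanwhile, get the whole construct sequenced and check a few internal sites in the exconjugants, because end PCRs miss internal deletions.

If it's intact but silent, express the cluster's activator, often a SARP or LuxR type, from ermE*p or kasO*p on a vector with a different integration site and marker. Failing that, remove any likely repressor or put a strong promoter before the core operon. It's also cheap to try the isolate's production medium and two others, sampling to day ten and extracting both mycelium and broth.

If it's transcribed, suspect missing genes. Compare your boundaries with related clusters, looking for cyclases, tailoring enzymes or starter unit and sugar pathways left behind, and supply those on a second plasmid. Do an untargeted comparison of your existing LC-MS and UV data now, since an incomplete pathway may give intermediates or shunt products with quite different masses.

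If everything looks complete, move the same construct into S. coelicolor M1152 or S. lividans TK24. Before extensive engineering, disrupt the ketosynthase in the original isolate, if it's tractable, to confirm you have the right cluster. A moderate database match can mislead because core genes are conserved across different products. If another type II PKS cluster holds the genes for your compound's distinctive decorations, suspect that it makes the whole molecule, even if it scores lower. That clue won't always hold, so check by disruption or expression in producing and nonproducing cultures before recloning.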